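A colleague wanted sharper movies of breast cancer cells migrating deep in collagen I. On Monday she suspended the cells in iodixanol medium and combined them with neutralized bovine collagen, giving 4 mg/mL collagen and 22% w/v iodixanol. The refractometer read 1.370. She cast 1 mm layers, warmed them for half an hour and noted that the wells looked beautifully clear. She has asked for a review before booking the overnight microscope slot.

She should tilt the plate before booking anything, because those wells probably contain liquid. Iodixanol inhibits the fibril assembly that makes collagen set. About 3% can be enough, and she used seven times that. Neither clarity nor a correct index shows that a gel has formed. Longer warming is untested and should not be relied on. Dialysis restores collagen's ability to gel, but with cells already mixed in, starting again is more practical.

The essential change is the order of addition. She should suspend the cells in ordinary medium, add them to collagen neutralized on ice at 1x salt, and cast with no iodixanol anywhere. After 30–60 minutes at 37°C, the layers should be turbid and should not run.

At that point she can overlay isotonic medium with 22% iodixanol, following the estimate that index equals 1.335 + 0.0016 × percent iodixanol. The overlay needs two or three changes to make up for water in the gel. Diffusion time grows with thickness squared, and her 1 mm layers should need about an hour. She can then fine-tune by refractometry and sharpness at depth, leaving iodixanol in the bath overnight.

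This order is inferred from the inhibition, and how formed fibrils tolerate soaking is not established. She should therefore rehearse with three cell-free wells: untreated, soaked after setting, and premixed. Failure of the premix alone, judged by tilting or rheometry, would point to iodixanol. The soaked well must stay intact overnight. She should also measure its equilibrated stiffness, then confirm that cells survive and spread under the same treatment.

If she must premix, she needs covalent crosslinks. A suitable resin is 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP, all w/v, cured at 405 nm with trial doses near 500 mJ/cm². Heat will not cure it, and she could no longer assume her cells were migrating through fibrils.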